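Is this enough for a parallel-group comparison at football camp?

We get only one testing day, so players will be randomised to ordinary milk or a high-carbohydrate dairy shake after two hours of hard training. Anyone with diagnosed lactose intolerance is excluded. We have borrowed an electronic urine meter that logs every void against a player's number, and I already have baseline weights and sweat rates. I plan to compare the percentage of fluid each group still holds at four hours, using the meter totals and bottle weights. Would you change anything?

Measure stool losses in both groups and subtract them too. Your meter misses bowel water, so your calculation would score it as retained. Following hard training, a concentrated shake can be incompletely absorbed even without lactose intolerance, and the leftover carbohydrate holds water in the intestine. That loss can wipe out or overturn a urine advantage. Randomising cannot balance a loss caused by the drink itself.

1. Serve meals low in fermentable carbohydrate the day before, so that breath readings are interpretable.
2. Find each drink's water content by subtracting solids from its mass, and add water from other food and drink. Log lactose content and carbohydrate per kilogram of body mass.
3. Collect stool separately from urine, weigh every one and note its consistency. Give this step priority if you are short of staff.
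4. Take breath hydrogen and gut symptom scores at baseline and half-hourly for at least four hours. A rise above 10–20 ppm suggests malabsorption, even in someone who feels well, but cannot tell you the water lost. Both can peak at three to four hours, so follow up about evening diarrhoea.
5. Compute retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses. Dry samples to get the fraction, or run values from 0.75 to 0.90.
6. Compare groups per kilogram of body mass, keeping players who passed no stool in the analysis with a stool loss of zero. Plot everyone. You cannot compare players with themselves, so a few sensitive guts could sway one group.
7. Cross-check against nude mass change, plasma osmolality and plasma volume, remembering that the scale also weighs fluid still unabsorbed.

If the better drink depends on the fraction chosen, call the result unresolved. Research here is sparse and does not establish that shakes hydrate worse, which is why you need each group's actual losses.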